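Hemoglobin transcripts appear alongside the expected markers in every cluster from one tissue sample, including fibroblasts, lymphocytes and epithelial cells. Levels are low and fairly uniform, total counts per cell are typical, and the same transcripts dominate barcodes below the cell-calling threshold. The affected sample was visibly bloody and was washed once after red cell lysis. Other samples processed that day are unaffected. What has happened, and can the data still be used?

This is ambient RNA from lysed red cells, and the data are very likely usable. Lysis released globin transcripts, particularly from reticulocytes, and one wash left enough in the suspension for every droplet to capture some. The low, uniform signal across unrelated cell types and its dominance in empty droplets are characteristic. Red cell doublets would instead give high levels in a subset of barcodes.

Correct the counts before normalization or integration. I would use SoupX with the raw and filtered matrices and your preliminary clusters. Hemoglobin is ideal for estimating contamination because fibroblasts, lymphocytes and epithelial cells should express essentially none, so supply those genes manually if the automatic estimate leaves a signal. Use Hba-a1, Hba-a2, Hbb-bs and Hbb-bt for mouse, or HBA1, HBA2 and HBB for human. Run the other samples through the same process, each with its own estimate. CellBender is a good alternative if you have a GPU or the cell calling also looks doubtful.

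Afterward, check that hemoglobin is near background, that the usual markers are preserved, and that cells group with their counterparts from comparable samples. Remove any barcodes dominated by globin with very few other genes, as these are probably surviving red cells, but don't discard cells simply for having detectable hemoglobin. If correction distorts the data, use the original counts and exclude globins from the variable genes, which is often enough for mild contamination.

The main remaining risk is differential expression, because contamination in one sample can look like a condition effect. Exclude globins from testing, and check hits against the empty droplet profile, which may also contain Alas2 and abundant transcripts from damaged tissue cells. Confirm that your main conclusions hold without this sample. I would only drop it if it also had poor overall quality or your question concerned erythroid genes.

For the next bloody sample, rinse or perfuse the tissue before digestion and wash two or three times after lysis, removing the supernatant thoroughly.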